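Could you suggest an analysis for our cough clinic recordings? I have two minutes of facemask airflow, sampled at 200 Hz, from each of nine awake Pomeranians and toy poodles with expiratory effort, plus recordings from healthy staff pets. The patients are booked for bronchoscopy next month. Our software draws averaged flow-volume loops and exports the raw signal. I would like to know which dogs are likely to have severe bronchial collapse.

In a dog with severe bronchial collapse, most of the time spent exhaling may move very little air. The bulk of the breath leaves early, probably driven by the abdomen, and a faint flow fills roughly the remaining three quarters of expiration. A flow-volume loop compresses that stretch into its tip and may show no scooping at all. Export the raw signal and work against time.

1. Pick five to ten steady breaths per dog. Confirm that zero flow reads zero, because a small offset adds up over a long tail.
2. Measure expiratory time, Te, up to the next sustained inspiration. Stopping at the first noisy zero crossing would discard the part you need.
3. Draw flow against time and add a line at 25% of peak expiratory flow (PEF). Time the interval from the drop below that line after the peak to the end of expiration. Divide by Te to get the low-flow fraction.
4. Draw the volume still to be exhaled, V(t), against time, and look for a fall resembling exponential decay. Integrate over expiration to get the area percentage, 100 × ∫V(t)dt / (tidal volume × Te). Constant flow yields 50%, and early emptying yields less.
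5. Divide PEF by peak inspiratory flow for supporting evidence. Expect it to be raised, even though obstruction classically lowers it.
6. Report each dog's medians. Provisionally flag a fraction above 0.14 or an area of 31% or less, and review the traces if the two conflict or are borderline.
7. Make sure the tail recurs and is not a mask leak or a resting pause.

These cutoffs rest on limited evidence, mainly from small, severely affected dogs. Their accuracy in mild disease, large breeds and other causes of cough is unknown, so keep your bronchoscopist blind to the flags and compare afterward. Retain the loops as a secondary view, since bronchitis can scoop them, and scope the unflagged patients too, because a normal recording cannot exclude collapse.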